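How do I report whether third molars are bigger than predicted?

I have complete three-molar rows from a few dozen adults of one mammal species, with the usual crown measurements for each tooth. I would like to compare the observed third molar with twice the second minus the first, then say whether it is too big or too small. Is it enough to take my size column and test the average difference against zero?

Best answer: You need two size columns, crown length and crown area (length × width), because the sign of that difference can depend on which you use.

Every area ratio combines a length ratio with a width ratio. If the second molar is relatively wide, it pushes up the area predicted for the third. If the third is slender, its actual area drops. The very same tooth can then be longer than predicted yet have less area than predicted. You can't settle this by picking the correct measure, since neither has been shown to be better. The inhibitory cascade was framed in area, but length may be less genetically entangled with body size.

Keep the same individuals in both columns. Calculate D = (M3 − 2M2 + M1)/M1 for each, then get a 95% bootstrap interval for each column's mean. Report both directions. Write plain "bigger" only if both intervals are above zero, or "smaller" if both are below. Otherwise, look at the width ratios before suggesting a mechanism.

The flip is known from just one species, so yours may not show it.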